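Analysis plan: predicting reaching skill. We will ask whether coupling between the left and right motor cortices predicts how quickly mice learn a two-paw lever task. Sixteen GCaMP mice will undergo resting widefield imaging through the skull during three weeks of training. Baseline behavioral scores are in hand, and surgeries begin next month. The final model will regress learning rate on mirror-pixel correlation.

The predictor requires both pixels of each pair to be visible. Cyanoacrylate and methacrylate harden unprompted and often leave permanent blind patches, so each mouse would contribute different cortex. We will therefore mount coverslips with Norland Optical Adhesive 61 (NOA61), remove all bubbles while it is liquid, and only then cure with UV, eyes shielded. Bone will stay untreated, because EDTA adds no measurable vessel visibility and urea/detergent clearing usually fades within weeks. As laboratories report mixed results, we will inspect windows weekly and drop obscured pixels with their partners before fitting.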